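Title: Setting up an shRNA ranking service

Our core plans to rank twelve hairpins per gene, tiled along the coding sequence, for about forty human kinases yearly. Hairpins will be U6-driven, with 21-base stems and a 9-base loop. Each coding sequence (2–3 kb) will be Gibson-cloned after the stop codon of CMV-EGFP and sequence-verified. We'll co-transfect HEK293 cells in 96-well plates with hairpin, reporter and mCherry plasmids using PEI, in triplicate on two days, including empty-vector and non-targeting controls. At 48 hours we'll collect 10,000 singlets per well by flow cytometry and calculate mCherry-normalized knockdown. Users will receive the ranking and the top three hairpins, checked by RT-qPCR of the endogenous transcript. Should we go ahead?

The ranking depends on every target site having an equal chance to silence EGFP. Several obvious worries leave that intact. The kinase sequence follows the stop codon, so it should not produce active kinase. Variation in PEI delivery is largely handled by mCherry, and EGFP stability matters little because hairpin and reporter arrive together. High plasmid doses may compress differences among the best hairpins, but should still separate strong from weak.

The length of the insert is harder to dismiss. You are creating a 2–3 kb artificial 3′ UTR, which can lower expression through nonsense-mediated decay and narrow your measuring range. Coding sequences can also contain cryptic splice or polyadenylation sites, producing transcripts that encode EGFP but lack some targets. Sequencing the plasmid would not reveal this. In addition, cleavage in the UTR leaves the EGFP reading frame capped and intact, and a cut far downstream may allow more residual translation before the fragment is destroyed.

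These effects could make distant hairpins look weaker than they are. Because your hairpins are tiled along the insert, position would be confounded with potency. Normalizing to the non-targeting control corrects overall brightness but not this bias. RT-qPCR of the top three would catch false winners, but would miss good hairpins wrongly ranked low, and users receive the whole ranking.

I would go ahead with two changes. First, divide each coding sequence into overlapping fragments of roughly 400–500 bases, testing each hairpin against the reporter carrying its site and normalizing to that reporter's own non-targeting control. Second, for the first two or three kinases, measure endogenous knockdown for all twelve hairpins to confirm that rankings hold across fragments. I am moderately confident that full-length inserts would distort the ranking for some genes, although I cannot predict which ones or how badly.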